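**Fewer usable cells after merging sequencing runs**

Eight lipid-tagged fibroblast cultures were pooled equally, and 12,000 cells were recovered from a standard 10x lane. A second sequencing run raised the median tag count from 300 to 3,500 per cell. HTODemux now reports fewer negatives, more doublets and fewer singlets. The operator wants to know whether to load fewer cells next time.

Change the caller first. Past an optimal depth, HTODemux and GMM-Demux can increasingly misread singlets as doublets. Above roughly 100 counts per cell, prefer demux_tags or deMULTIplex2, and reserve further reads for noisy libraries.

Expect about 8.4% called doublets here: 0.8% per 1,000 cells, multiplied by the seven eighths that span samples. Evidence is limited, so compare old and new callers at both depths.

After switching, look for too few doublets and excess unassigned cells. Relaxed hashedDrops and hashSolo can miss doublets, while default hashedDrops can reject good cells.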